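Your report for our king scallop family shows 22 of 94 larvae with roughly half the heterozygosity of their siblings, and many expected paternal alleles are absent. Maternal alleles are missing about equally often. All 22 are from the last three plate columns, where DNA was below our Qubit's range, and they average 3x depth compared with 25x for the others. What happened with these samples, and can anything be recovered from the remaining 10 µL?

This is almost certainly allelic dropout from low DNA input and depth. Three reads miss one allele at a quarter of heterozygous sites, and scarce template makes that worse. Losing both parents' alleles equally argues against selfing or gynogenesis.

Much should be recoverable, so check duplicate rates first.

- If they are low, resequence the existing libraries to 20 to 25x.
- If they are high, put the whole 10 µL into a low-input library prep, trying three or four samples first. Whole-genome amplification is a last resort because it adds dropout.

Failing that, genotype likelihoods and imputation from the parents should support parentage and mapping, but use only the other 72 for heterozygosity. Next time, elute in smaller volumes and randomise plate positions.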